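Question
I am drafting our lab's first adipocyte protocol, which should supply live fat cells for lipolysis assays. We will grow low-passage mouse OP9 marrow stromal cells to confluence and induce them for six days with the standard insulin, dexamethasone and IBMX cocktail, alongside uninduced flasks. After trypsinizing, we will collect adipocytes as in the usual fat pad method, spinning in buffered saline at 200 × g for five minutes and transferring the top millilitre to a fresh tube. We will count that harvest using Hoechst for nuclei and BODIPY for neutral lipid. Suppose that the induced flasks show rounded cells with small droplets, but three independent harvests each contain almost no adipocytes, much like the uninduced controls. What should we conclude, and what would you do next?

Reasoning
An empty harvest could mean that the cells never became adipocytes, or that we never collected them. Failed induction is possible, but low-passage OP9 cells are known to differentiate readily, and rounding with droplets suggests they have at least begun. The count only describes the top millilitre, so I want to know whether these cells would get there.

Flotation works for fat pads because a mature adipocyte is almost entirely one lipid droplet. Triglyceride has a density near 0.91 grams per millilitre, the rest of a cell is around 1.06, and saline is about 1.005. On those figures, lipid must fill well over a third of the cell before it floats at all. A six-day cell with small droplets and plenty of cytoplasm probably falls short. It would sink with the undifferentiated cells, and spinning harder would only pellet it faster. Induced and uninduced harvests would then look alike, and three repeats would reproduce the same loss.

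Could trypsin and pipetting be bursting them instead? That is mainly a problem for large, fragile fat cells, and near-total destruction of cells with small droplets seems unlikely. Failure to detach would leave an obvious layer in the flask. Failed BODIPY staining would still leave plenty of Hoechst-positive cells with visible droplets in the induced harvest. None of these fits as naturally as sinking, which follows from the appearance you describe.

I am fairly confident, then, that the adipocytes are being discarded in the pellet, and these harvests give no reason to change the cocktail or the cell line. On the next preparation, I would apply your Hoechst and BODIPY stain to the pellet as well as the top fraction, for both induced and uninduced flasks. I expect many droplet-rich cells in the induced pellet only.

If they are there, remove flotation from the protocol. Differentiate the cells in the assay wells and measure basal and stimulated lipolysis on the washed, attached layer, which needs no harvest at all.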